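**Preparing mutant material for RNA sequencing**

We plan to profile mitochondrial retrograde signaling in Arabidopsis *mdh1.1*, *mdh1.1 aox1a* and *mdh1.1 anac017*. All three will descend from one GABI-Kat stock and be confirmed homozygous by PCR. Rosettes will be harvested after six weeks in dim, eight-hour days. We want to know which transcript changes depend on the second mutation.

Clear the lines before making libraries. Relatives sharing *mdh1.1* can differ by an adjacent inverted duplication of about 140 kb, which insertion PCR misses. Extra copies of its dozens of genes could be mistaken for a signaling response. This allele is the only known example, but it is ours.

1. Grow the parent stock beside wild type in the harvest conditions and score each plant at day 40. Look for a small, yellowish class, because ordinary long days hide the difference. Continue even if none appears, since appearance is an unproven guide to carriers.
2. Sequence all three lines with long reads, assemble the insertion locus, and examine depth on both flanks. This step matters most, because a clean founder or sibling cannot vouch for another line.
3. Remake the key genotype with *mdh1.2* and retest the main expression changes. This shows whether they depend on the original stock, although it identifies no lesion.

Assign expression changes to the targeted genes only when the flanks match, no extra rearrangement is present, and the second allele agrees. Otherwise, reselect or rebuild the lines.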